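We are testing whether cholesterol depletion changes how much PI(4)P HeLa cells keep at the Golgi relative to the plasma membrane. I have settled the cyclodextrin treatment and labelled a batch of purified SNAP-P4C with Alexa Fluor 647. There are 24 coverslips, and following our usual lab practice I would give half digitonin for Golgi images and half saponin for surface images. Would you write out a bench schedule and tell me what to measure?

Give every coverslip the same saponin protocol. Your lab's practice suits PI(4)P antibodies, which largely miss one pool in each detergent. Under the conditions below, SNAP-P4C labels the plasma membrane, Golgi and endosomes in the same cell, so splitting would throw away the pairing you need. Why the reagents differ is unknown, so follow the whole recipe.

1. Warm 4% paraformaldehyde and 0.2% glutaraldehyde in PBS to 37°C, add it, and leave for 20 minutes at room temperature.
2. Rinse twice, then quench with 50 mM ammonium chloride in PBS for 20 minutes.
3. Transfer to ice and wash in cold buffer made of 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂ at pH 7.2.
4. Keep on ice for 45–60 minutes in buffer containing 500 nM probe, 0.5% saponin and 5% BSA.
5. Give three cold buffer washes.
6. Post-fix with 2% paraformaldehyde, allowing 10 minutes on ice and another 10 at room temperature.
7. Quench, rinse and mount.

Include markers for all three compartments and draw your masks from them. For every cell, calculate (mean Golgi intensity − background) / (mean plasma membrane intensity − background), then compare depleted and untreated cultures. This is a relative index, because the probe has not been shown to detect both pools equally well.

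Simultaneous labelling rests mostly on qualitative observations, so spend the freed coverslips on controls. Apply each inhibitor separately at 100 nM for 30 minutes before fixing. GSK-A1 should chiefly reduce plasma membrane signal and raise the index, while PI4KIIIβ-IN-10 should reduce Golgi signal and lower it. PI-273 should reduce endosomal and some Golgi signal.

Check preservation by imaging cells with weak GFP-P4C expression live and again after staining. Avoid bright cells, where the expressed protein can occupy the lipid and block staining. Finally, disregard nuclear signal as probably nonspecific, and remember that a dim membrane may still contain protein-bound PI(4)P.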